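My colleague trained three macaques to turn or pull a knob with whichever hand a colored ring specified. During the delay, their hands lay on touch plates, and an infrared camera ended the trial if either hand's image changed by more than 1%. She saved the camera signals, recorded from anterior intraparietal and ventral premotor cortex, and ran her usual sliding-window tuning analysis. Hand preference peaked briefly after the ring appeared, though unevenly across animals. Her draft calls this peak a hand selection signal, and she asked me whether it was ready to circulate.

I told her the interpretation needs one behavioral test first. Her criterion establishes that movements were small. It leaves open whether they differed between left and right instructions, and even a tiny, consistent finger lift could generate a peak through motor commands or sensory feedback.

She should reference each hand's luminance and centroid traces to the period before the ring, because a baseline during the ring could hide that lift. Then, one monkey at a time and on accepted trials alone, she should predict the instructed hand with cross-validated linear discriminant analysis. Both cue and delay periods need testing against shuffled labels. Decoding turn versus pull will show whether the concern reaches grip tuning. She should also overlay each hand's traces on that monkey's tuning time course, since a single hand may be responsible.

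The central question is whether the peak occurs in a monkey whose motion predicts nothing. If so, her reading gains support, although only electromyography would address isometric contraction. If it occurs only alongside informative motion, she should write "possibly movement-related" and draw planning conclusions from any unbiased animals. That association would not prove causation, and the evidence for this explanation is still slim. For sessions lacking traces, she must say that small movements were not ruled out.

To handle the uneven results, I suggested demixed principal component analysis, which splits activity by task factor. For each area, she should fit individual and pooled populations, cross-validating regularization and taking around 30 components to capture most variance. After concatenating time courses across conditions, she should keep pooled components matching some component in all three monkeys at |r| ≥ 0.6, and vary that cutoff slightly. Tuning is then recomputed from FDX, with X a monkey's centered rates and D and F its retained decoder and encoder weights.

The paper should state what was removed, its variance, and whose activity it reflected. It should also acknowledge that this procedure favors agreement, erasing real differences while sparing shared artifacts.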